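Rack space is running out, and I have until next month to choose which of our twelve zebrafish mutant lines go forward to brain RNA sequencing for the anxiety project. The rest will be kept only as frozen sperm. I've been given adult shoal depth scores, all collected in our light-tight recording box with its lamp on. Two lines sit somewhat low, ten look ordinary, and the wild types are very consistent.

Before retiring anything, I'll test every line both uncovered mid-room and boxed. Shelter can erase severe bottom-dwelling, so my best candidate could be among the ordinary ten. The box still matters because it can reveal surface-dwelling. Consistent wild types validate neither setting, since they may behave alike in both.

Using fresh shoals and matching tank, water depth and brightness, I'll score each depth third and compare mutant-minus-wild-type differences between settings. How often masking happens is unknown, so a line counts as negative only when its intervals exclude a meaningful effect in both.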